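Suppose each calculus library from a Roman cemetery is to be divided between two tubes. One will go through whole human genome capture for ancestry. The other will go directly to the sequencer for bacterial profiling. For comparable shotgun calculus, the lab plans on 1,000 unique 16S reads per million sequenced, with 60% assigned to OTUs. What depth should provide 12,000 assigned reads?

Start by tracing which tube supplies the microbial reads. Usable yield is apparent 16S reads per million multiplied by the fraction assigned. When calculus goes through human genome capture, that fraction roughly halves while the 16S proportion does not fall, so a shotgun rate overstates the yield. Here the bacterial tube bypasses capture, and enriching the other tube cannot affect it. The ordinary figures apply, giving 1,000 × 0.60 = 600 assigned reads per million. Dividing 12,000 by 600 gives 20, so order about 20 million reads per library.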